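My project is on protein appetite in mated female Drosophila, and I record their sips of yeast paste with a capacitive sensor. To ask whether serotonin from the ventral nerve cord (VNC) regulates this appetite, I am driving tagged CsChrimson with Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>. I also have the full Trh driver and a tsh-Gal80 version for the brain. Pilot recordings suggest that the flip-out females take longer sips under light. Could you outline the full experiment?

Your two restricted genotypes may share brain neurons, so comparing them will not cleanly divide brain from cord. The flip-out can retain a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) cells. The SEL cells resemble sugar-responsive neurons in position. Evidence is limited to males eating sucrose, so check the pattern in your females.

1. Before recording more, co-stain the CsChrimson tag and serotonin in several experimental females. Count SEL and PLP cells, and presume they are included until you have excluded them.

2. Test all three genotypes, fed and deprived, with unlit siblings and illuminated genetic controls. Titrate the light and deliver two seconds on food contact, since VNC serotonin slows walking.

3. Analyze sip lengths and gaps separately. Use the mean difference divided by the pooled standard deviation for roughly normal data, or P(test > control) − P(test < control) otherwise.

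4. Attribute any flip-out effect to all labeled groups. Even an opposite result from the brain driver cannot localize it, because a small brain subset may oppose the larger population.

Claim VNC control of yeast sipping only if the effect remains after verified removal of brain expression.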